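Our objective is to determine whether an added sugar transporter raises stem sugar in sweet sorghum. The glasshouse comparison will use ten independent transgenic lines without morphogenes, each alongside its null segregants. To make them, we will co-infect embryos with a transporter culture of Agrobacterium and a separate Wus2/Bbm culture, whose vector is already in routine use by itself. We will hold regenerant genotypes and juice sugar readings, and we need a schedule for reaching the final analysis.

The usual schedule would go straight to line production on the strength of the vector's routine use, but success alone does not show that it can help a separate trait culture. It could leave us with no lines to analyse. Evidence of such failure is limited and comes from Axig1:Wus2 in RTx430, so we will check our sweet sorghum directly.

First, one embryo batch will be shared between our vector and pGL190, a helper with PLTP driving Wus2 and Bbm that does yield morphogene-free plants. Both will be mixed with the same transporter culture, and each culture will also be run alone.

Second, PCR for transporter, marker and Bbm will exclude escapes and carriers. Adaptor-ligation PCR, with a wild-type control, will separate events from a shared embryo. These independent events will be the helper endpoint and the replicates in the sugar analysis.

If neither helper works, we will investigate delivery, selection, embryos and the transporter. We will keep ours if it matches pGL190, switch if only pGL190 works, and book the glasshouse once our measured rate supports ten lines.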